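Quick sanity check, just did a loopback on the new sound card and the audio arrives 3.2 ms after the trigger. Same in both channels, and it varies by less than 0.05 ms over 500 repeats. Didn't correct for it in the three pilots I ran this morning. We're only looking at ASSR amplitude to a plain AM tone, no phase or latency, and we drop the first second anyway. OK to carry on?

Yes, carry on, and keep this morning's three pilots. A constant 3.2 ms delay rotates the phase of the ASSR but leaves its amplitude unchanged, so there is nothing to correct or rerun.

- The delay only shifts your analysis window slightly along a steady response. Since you drop the first second, the onset is still well outside that window.
- The jitter is negligible. At a modulation rate of 40 Hz, for example, 0.05 ms is 0.72 degrees of phase, and even at 100 Hz it is only 1.8 degrees. Either way, you lose less than 0.1% of the amplitude in averaging.
- The channels match, so both ears get the same offset, and 500 repeats is plenty to show that it is stable.

Write the 3.2 ms in your lab notes along with the driver, sample rate and buffer size, and keep those settings fixed for the study. The loopback only needs repeating if you change one of them, the playback software or the computer.

If anyone later wants phase or latency from these recordings, the correction can be made offline by moving the event markers 3.2 ms later. An electrical loopback doesn't include the sound's travel time to the ear, so they would add that too, which is about 0.9 ms for standard tubed insert earphones.

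For the methods section, you can simply say that the audio lagged the trigger by 3.2 ms, varied by less than 0.05 ms, and was left uncorrected because only steady-state amplitude was analyzed.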